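Dear student,

Anyone analysing fishing tracks would assume that a boat visiting port reports a position there. But transmitters fall silent, so insisting on that position erases real visits, which landing receipts can confirm. Whenever one kind of record is compulsory, true cases lacking it go uncounted.

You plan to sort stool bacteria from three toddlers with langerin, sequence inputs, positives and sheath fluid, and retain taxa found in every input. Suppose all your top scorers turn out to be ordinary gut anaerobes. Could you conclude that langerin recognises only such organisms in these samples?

Your compulsory record is an input read, and requiring it makes the survivors look more uniform than the truth. A rare binder is the silent boat, and its recurrence in positive fractions is the receipt. Your filter favours ordinary gut anaerobes, so it could produce that conclusion by itself.

Your receipt is weaker, however, since reagent DNA also recurs, and stray living cells may be sorted because they bind. Ask about binding and origin separately.

Leave taxa undetected in inputs out of the scores, but list those recurring across the children's positives, even skin or sewage organisms. Add reagent blanks, and demote taxa equally prominent in any blank. Grow candidates in pure culture and look for staining inhibited by 20 µg/mL mannan and by 10 mM EGTA. Before calling a confirmed binder a resident, seek it in the original stool by targeted qPCR.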